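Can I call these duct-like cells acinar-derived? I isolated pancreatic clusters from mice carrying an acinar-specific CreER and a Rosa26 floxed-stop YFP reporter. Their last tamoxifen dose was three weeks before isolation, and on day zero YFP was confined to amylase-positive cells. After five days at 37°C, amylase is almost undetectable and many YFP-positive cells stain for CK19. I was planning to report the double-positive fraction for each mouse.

Yes, go ahead. Falling amylase undermines tracing when Cre still has to be made in culture, as with human acini given Amylase-Cre adenovirus. There, overnight transduction at 4°C preserves the promoter until rewarming. Your cells recombined in the animal weeks before isolation, and Rosa26 keeps YFP on regardless of acinar identity. A cold step would add nothing to the labelling. Keep culturing at 37°C, divide the YFP and CK19 double-positive count by the total YFP-positive count, and treat each mouse as one replicate. Show your day-zero staining alongside it.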